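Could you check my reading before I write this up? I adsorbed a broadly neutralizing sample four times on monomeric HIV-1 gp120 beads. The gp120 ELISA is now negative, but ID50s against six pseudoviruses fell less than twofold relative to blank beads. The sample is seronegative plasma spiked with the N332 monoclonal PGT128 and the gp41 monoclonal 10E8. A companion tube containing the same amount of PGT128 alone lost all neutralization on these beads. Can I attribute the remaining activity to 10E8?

Yes, you can. Surviving activity is ambiguous when plasma from an infected donor contains unknown antibodies. Perhaps half of broad N332-dependent plasmas deplete poorly on gp120, possibly because their antibodies prefer trimers or different glycans. Laboratories disagree on how often this happens, so with donor samples you would check adsorption against single and double glycan knockouts in at least four virus backgrounds.

Your sample, however, contains just one N332 antibody, and the companion tube shows that these beads remove it at this dose. There is no unknown N332 population to escape capture, so you do not need knockouts. Finish the analysis as planned.

1. For each virus, divide the blank-bead ID50 by the gp120-bead ID50, counting ratios above two as depletion.
2. Confirm in your routine controls that the unspiked plasma is inactive.
3. Report the residual titer as 10E8 activity.

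The small drop is what you would expect if 10E8 supplies much of the mixture's potency against these six viruses.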